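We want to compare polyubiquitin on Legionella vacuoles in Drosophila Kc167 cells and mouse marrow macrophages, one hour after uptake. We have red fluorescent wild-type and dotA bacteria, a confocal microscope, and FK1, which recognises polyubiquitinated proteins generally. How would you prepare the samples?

You'll be judging a structure against surroundings that your probe also labels. Wherever those surroundings are brighter, the same coating is harder to see. If the fly cytosol stains strongly, you could miss rings and wrongly conclude that insect cells recruit less ubiquitin.

That needs checking, since masking in Kc167 is unconfirmed, and labs disagree about it in human U937 cells. Intact marrow macrophages and U937 cells usually score well, with roughly 55–80% of wild-type vacuoles positive.

Start with intact cells, imaged at identical, unsaturated settings. If wild type clearly differs from the dotA negative control in each host, score them as they are. If bright cytosol hides the wild-type signal, gently break both cell types in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Pellet the nuclei, spin the postnuclear supernatant onto coated coverslips, and fix and stain the vacuoles there.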